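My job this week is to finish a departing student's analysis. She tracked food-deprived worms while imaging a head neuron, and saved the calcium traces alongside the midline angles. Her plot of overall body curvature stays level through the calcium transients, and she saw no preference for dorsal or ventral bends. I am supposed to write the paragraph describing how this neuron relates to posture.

I can't write "unrelated" yet. Overall curvature combines the crawling wave with turning, and these tend to trade off, so their changes can cancel. Her dorsal versus ventral test would also overlook changes with no consistent side.

I'll rebuild every posture from the first two eigenworms, the leading principal components of pooled wild-type angles. That gives the wave, and the entire remainder gives turning. Then I'll sum absolute angles within each part and average each sum around calcium peaks, keeping only forward crawling. Those two curves, level or otherwise, will decide my paragraph.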